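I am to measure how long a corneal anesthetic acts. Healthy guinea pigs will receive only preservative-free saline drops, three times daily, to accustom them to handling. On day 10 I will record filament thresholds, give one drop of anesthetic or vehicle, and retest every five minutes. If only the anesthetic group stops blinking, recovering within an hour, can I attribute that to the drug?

Reduced sensation after ten days of eye drops gives me pause, since a preparation that injures tissue can suppress the very response being tested. Guinea pigs on 0.2% benzalkonium chloride plus scopolamine are almost numb around day 10, probably from acute injury, and turn hypersensitive by day 21 as dosing continues. Pain studies in those animals must wait for that later baseline and keep inducing.

That course needs the damaging exposure, though, and my animals get only plain saline beforehand. They have no induced injury to pass through and no later phase to await. I can use the day 10 baseline as planned, attribute the temporary loss of blinking to the anesthetic, and report the time until thresholds return.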